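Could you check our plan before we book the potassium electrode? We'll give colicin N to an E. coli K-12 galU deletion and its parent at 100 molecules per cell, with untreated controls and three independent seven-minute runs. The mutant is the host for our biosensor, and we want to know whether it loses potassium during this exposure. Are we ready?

Your mutant lacks an enzyme that supplies a building block, and that kind of loss can leave enough finished product for a large response. With colicin N, ΔgalU loses potassium almost like wild type, probably through residual glucose-bearing lipopolysaccharide, while the transferase mutants ΔwaaG and ΔwaaF do not respond.

This misleads people when they take the supply mutant to be receptor-free and draw conclusions about the sugar. You are asking what happens to this particular host. If leftover receptor lets potassium out, that loss belongs in your answer.

So go ahead. Growth sensitivity would be a poor guide to efflux, but you are already using the readout you care about. Zero the traces at addition, subtract untreated drift, and divide the mutant's initial slope by the parent's. Expect a value slightly below one.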